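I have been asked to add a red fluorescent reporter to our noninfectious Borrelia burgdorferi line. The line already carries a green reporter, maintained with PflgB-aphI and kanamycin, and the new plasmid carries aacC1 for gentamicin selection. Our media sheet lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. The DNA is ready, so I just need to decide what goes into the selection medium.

My selection has to stop this particular parent. PflgB-aphI can raise the minimum inhibitory concentration of gentamicin about fourfold, from roughly 20 to 80 µg/mL, so following the sheet could leave me with untransformed cells. I will keep kanamycin at 200 µg/mL and use at least 80 µg/mL gentamicin, which aacC1 cells tolerate easily. That threshold may vary with background. Before transforming, I will therefore grow our marked line in twofold gentamicin dilutions beside unmarked and aacC1 controls, then choose a dose that stops it while the aacC1 control grows well.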